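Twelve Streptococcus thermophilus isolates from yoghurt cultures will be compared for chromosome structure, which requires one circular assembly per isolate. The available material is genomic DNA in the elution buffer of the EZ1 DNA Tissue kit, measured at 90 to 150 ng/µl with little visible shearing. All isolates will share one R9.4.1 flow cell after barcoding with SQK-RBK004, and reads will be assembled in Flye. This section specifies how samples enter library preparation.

Every reaction will receive a fixed 2 µl of eluate, made up to 7.5 µl with nuclease-free water. Inputs of 180 to 300 ng will deliberately miss the recommended 400 ng, since larger volumes of EZ1 buffer are reported to impair the preparation. Sodium azide is the suspected inhibitor. Dilution alone should suffice, as closure is achievable from around 125 ng. Support for this cap is slight, so any unexpectedly weak sample will be retested at several volumes against a bead-purified aliquot before its input is raised.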